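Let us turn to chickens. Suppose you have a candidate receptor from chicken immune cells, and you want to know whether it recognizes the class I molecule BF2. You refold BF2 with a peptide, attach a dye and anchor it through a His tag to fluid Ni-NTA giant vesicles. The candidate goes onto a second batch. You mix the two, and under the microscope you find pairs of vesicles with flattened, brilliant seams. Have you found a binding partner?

You cannot tell yet, because both vesicles in a pair might carry BF2. You may object that it is not known as an adhesion molecule. Neither are mouse and human class I molecules, yet their refolded, labeled forms can produce such seams unaided, while CD2 or CD80 on the same anchor does not. That evidence comes from one laboratory, and its cause is unsettled, so for a chicken protein you have to look.

Image each protein by itself, at the loading you used in the mixture. Subtract the background, then divide the mean seam intensity by the sum of the two free-membrane intensities. Why the sum? Two membranes lie there, so twice the brightness means no enrichment and a ratio of 1. Check that a lipid dye stays near 1, and repeat with at least three preparations. Use CD2 alone as your negative control, and CD2 against CD58 as your positive.

Now mix again with differently colored populations, and score BF2–BF2 and BF2–candidate seams separately. Only enrichment in the latter supports your claim.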